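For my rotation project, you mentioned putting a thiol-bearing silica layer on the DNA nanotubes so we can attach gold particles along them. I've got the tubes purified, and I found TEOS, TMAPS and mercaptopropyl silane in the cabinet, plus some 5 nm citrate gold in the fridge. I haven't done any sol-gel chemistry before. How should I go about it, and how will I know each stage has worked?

I'd prime with TMAPS, grow a TEOS shell, then add thiols and finally gold. TMAPS is positively charged, so it binds DNA and starts silica growth there. Handle the silanes in a hood, dilute them in dry ethanol just before use, and react in plastic tubes.

Start with 50 µL aliquots at roughly 200 µM nucleotides, near pH 8, in the lowest magnesium your tubes tolerate, often 3 to 5 mM. Add about five TMAPS per nucleotide and shake for 30 minutes. Try 10, 15 and 20 TEOS per nucleotide, rotating at room temperature and sampling at five hours and overnight. Coated tubes should be visible by unstained TEM and survive DNase that destroys bare ones. Cloudiness usually calls for less silane.

Add mercaptopropyl silane at a tenth of the TEOS amount and leave overnight. Wash three times by gentle pelleting, since free thiol would cap the gold. Ellman's reagent should turn the resuspended tubes yellow while the last wash stays colorless.

Transfer into water, because magnesium aggregates citrate gold, and add the tubes to a few hundred gold particles per tube. After two hours, the mixture should still be red, with gold lining the tubes by TEM. Run a thiol-free control, since TMAPS also attracts gold. If the mixture turns blue, wash the tubes further or use BSPP-stabilized gold.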